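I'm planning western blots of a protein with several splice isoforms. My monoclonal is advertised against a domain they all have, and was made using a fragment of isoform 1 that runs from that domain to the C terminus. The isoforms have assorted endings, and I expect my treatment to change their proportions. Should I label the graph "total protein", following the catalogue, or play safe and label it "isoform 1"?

Either label could misreport your result. "Total" could turn a switch to an undetected isoform into apparent protein loss, while "isoform 1" could credit one protein with signal from several. A monoclonal against fly Mmp1 has both properties: it misses an isoform containing its catalogued domain, and detects one besides its source. Your immunogen includes a variable tail, so your clone carries that risk.

First group the isoforms that are identical proteins, whatever their names. Align each group with the entire immunogen. Expect complete matches to be recognized, and leave partial matches undecided, however close they look.

Your label depends on those partial matches, so express each separately with a FLAG tag, alongside isoform 1. Probe one blot with your monoclonal and an anti-FLAG from another species, in separate fluorescence channels. A tag-only band means that isoform is expressed but missed. Confirm expression with a common-domain antibody.

If all are recognized, use "total". Otherwise, name the recognized isoforms on the graph and measure the total with an antibody raised entirely against shared sequence.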